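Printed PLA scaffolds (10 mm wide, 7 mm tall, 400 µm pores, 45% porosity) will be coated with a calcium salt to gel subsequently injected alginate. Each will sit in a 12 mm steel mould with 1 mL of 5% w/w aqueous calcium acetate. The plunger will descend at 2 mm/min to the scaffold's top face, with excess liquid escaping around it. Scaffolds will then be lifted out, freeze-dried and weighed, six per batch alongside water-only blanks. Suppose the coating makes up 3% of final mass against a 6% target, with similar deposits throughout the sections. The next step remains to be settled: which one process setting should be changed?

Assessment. A low coating mass after pressure-assisted infiltration would ordinarily suggest incomplete filling, and hence a change in plunger speed. Whether that applies depends on how much salt these pores can hold. A cylinder 10 mm wide and 7 mm tall occupies about 0.55 mL, of which 0.25 mL is pore space. The remaining PLA, at 1.24 g/mL, weighs about 375 mg. Pores completely filled with 5% solution contain roughly 12.7 mg of calcium acetate, or 3.3% of the final mass. The observed 3% is already about nine tenths of that ceiling.

Trapped air and drainage during lifting can therefore account for only a small loss, and the similar deposits throughout the sections agree with good penetration. Slower or faster pressing cannot pack in more solute. Unlike suspended particles, which a scaffold may filter and accumulate, dissolved salt leaves with the escaping water, and PLA has little capacity to adsorb it.

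A larger liquid charge would be equally ineffective. With the plunger at the top face, the mould holds only about 0.49 mL in and around the scaffold, so half of the existing millilitre is already expelled. Drying conditions offer no useful gain either, because the salt is not volatile, while the water-only blanks account for mass changes in the polymer itself.

Concentration is the remaining variable. A 6% coating requires about 24 mg of deposit, against the present 11.6 mg. A 10% solution, being slightly denser, supplies just over twice as much salt in the same retained volume, which closely matches the requirement. It is also well below the room-temperature solubility of roughly 25% by weight, and remains fluid enough to enter 400 µm pores readily.

The calcium acetate concentration will therefore be raised from 5% to 10% w/w, with every other setting unchanged. A coating close to 6% is very likely, given how well the mass balance explains the current result, and the planned weighing of six scaffolds is sufficient to confirm it.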